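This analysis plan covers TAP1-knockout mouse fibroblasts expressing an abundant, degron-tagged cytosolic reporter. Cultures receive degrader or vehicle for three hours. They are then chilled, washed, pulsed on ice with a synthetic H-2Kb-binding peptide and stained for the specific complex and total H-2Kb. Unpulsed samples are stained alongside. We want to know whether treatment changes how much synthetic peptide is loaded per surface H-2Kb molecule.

Divide the specific signal by total H-2Kb as usual, after subtracting unpulsed background from the former and isotype background from the latter. Then compare degrader with vehicle across independent cultures. This ratio would understate induction if degrading an abundant antigen supplied strong binders to the endoplasmic reticulum, where extra peptide can send more of the presenting allotype to the surface. These cells lack TAP1, so the main route for cytosolic peptides is closed. The measured epitope is added afterward on ice, when export has stopped, so the total is a suitable denominator.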